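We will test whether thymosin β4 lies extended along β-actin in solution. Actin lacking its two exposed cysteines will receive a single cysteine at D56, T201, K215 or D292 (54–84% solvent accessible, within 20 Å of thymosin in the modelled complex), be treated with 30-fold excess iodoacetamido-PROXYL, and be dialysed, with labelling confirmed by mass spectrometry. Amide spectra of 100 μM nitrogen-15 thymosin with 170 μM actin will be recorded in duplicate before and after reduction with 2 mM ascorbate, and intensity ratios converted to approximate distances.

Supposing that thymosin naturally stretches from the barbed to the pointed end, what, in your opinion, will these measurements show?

I first want to know how much thymosin is bound. With a dissociation constant of roughly 1 µM and about 70 µM spare actin, I get 98–99%, so the spectra should describe the complex, assuming the usual low-salt buffer that keeps actin monomeric.

Could a label change how thymosin sits? PROXYL and its linker reach roughly 8–10 Å, so contact is possible, but these sites are well exposed and the flexible tether can swing away. Even a tenfold loss of affinity would leave about 89% bound. One label might loosen a nearby helix, but a false overall arrangement would require several separately labelled actins to distort the peptide consistently. I consider that unlikely.

Next I check the reduction. Ascorbate at 2 mM is about twelvefold above the label, so it should not run out. PROXYL reacts fairly slowly, with a rough half-life of tens of minutes to an hour here, so I would allow several hours with neutralised ascorbate and check that the peaks have stopped recovering. A few percent of remaining radical would barely alter the approximate distances.

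For a complex of about 47 kDa tumbling in roughly 25 ns, I estimate added relaxation of 100 per second at 15 Å, 20 at 20 Å and 5 at 25 Å. Against intrinsic rates of several tens per second, each label should mark its nearest stretch of a peptide spanning some 50–60 Å.

I therefore expect different patches of attenuation that together show an extended thymosin. D292, at the barbed end, should affect the N-terminal region, K215 mainly the central segment, and D56 and T201, towards the pointed end, the C-terminal portion. Ratios should be roughly 0.2 or less within 15 Å, around 0.6 at 20 Å and near one beyond 25–30 Å, giving distances that match the extended model to within several ångströms.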